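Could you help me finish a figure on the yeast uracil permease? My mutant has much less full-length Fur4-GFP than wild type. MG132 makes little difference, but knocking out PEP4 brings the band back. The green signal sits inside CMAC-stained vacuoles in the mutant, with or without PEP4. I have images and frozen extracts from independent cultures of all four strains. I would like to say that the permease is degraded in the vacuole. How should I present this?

The usual approach takes rescue by PEP4 deletion as evidence of vacuolar degradation, and its weakness is that abundance alone does not show delivery. That matters when a protein, typically a soluble one under nutrient control, recovers in the cytoplasm and may have been stabilized indirectly. Your permease is membrane cargo that you can already see inside the vacuole, so the usual reading holds.

Build the figure in three panels. First, show the GFP and CMAC images for all four strains at matching display settings, with the vacuolar share of fluorescence plotted for each culture. Second, run your extracts on an anti-GFP blot, keeping both the fusion and the region near 27 kDa in view, and normalize the fusion to total protein. Third, plot free GFP / (free GFP + full-length Fur4-GFP). Expect that value to increase in your mutant and decrease when PEP4 is deleted.

With that routine quantification in place, write that the mutant delivers Fur4-GFP to the vacuole, where it undergoes Pep4-dependent degradation. You do not need a caveat about nutrient signaling.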